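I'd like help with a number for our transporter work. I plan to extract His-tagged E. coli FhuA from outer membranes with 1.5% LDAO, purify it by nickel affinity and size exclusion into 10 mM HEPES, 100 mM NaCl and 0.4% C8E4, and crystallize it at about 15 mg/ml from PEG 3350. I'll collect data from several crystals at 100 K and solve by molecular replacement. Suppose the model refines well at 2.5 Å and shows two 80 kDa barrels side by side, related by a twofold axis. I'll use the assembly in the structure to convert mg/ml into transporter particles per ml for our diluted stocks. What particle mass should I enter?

Enter about 80 kDa, the mass of one FhuA molecule. At 1 mg/ml of protein, that gives 12.5 µM, or roughly 7.5 × 10¹⁵ particles per ml.

The twofold pair would justify 160 kDa only if it persisted in your diluted stocks. FhuA functions as a monomer, with each plugged barrel forming a complete transporter, and concentrated membrane proteins readily pack side by side in crystals. Good refinement establishes that packing but says nothing about stability in solution. Your pair is very probably a crystal contact, and using it would halve your count.

Leave detergent out of the mass if your mg/ml value measures protein alone.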